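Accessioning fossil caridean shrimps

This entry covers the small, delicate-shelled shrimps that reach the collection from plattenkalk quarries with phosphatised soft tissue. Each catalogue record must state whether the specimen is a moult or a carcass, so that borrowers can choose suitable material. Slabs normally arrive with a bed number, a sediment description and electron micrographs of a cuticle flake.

1. Enter "indeterminate", never "probable carcass", if layered endocuticle is the only evidence. That test comes from lobsters, and thin-shelled prawn moults can preserve even the finest inner layers. Observations are few, so validate it on independently classified shrimps before any use.

2. Confirm that similar shrimps from the same bed routinely contain muscle. Otherwise an empty body may simply have decayed.

3. Look for muscle in visible and 365 nm ultraviolet light. Shell also luminesces, so glow alone is insufficient.

4. Verify apparent emptiness with emission spectra from several spots of about one square millimetre, through a 410 nm long-pass filter. Divide each by its maximum to remove brightness differences, and compare with local muscle and cuticle.

5. Note a missing carapace with sternum, limbs and pleon still joined. Count this only with evidence of still water and prompt covering, since exposed corpses also lose carapaces.

6. Record "carcass" for muscle and "moult" for a well-exposed body without it, most securely with selective carapace loss. Leave others unassigned, and state your grounds so borrowers can judge them.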